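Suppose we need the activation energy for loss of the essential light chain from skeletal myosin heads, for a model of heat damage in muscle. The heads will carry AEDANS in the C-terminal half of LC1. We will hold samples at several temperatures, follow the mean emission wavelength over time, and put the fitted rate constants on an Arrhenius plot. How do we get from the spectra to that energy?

Measure free labelled LC1 first, and obtain an independent time course of release before calling any spectral rate a dissociation rate. The reason follows from how emission adds up.

Let chains be bound, released or buried in denatured heads, with fractions b, r and u. Give each state a brightness Q and mean wavelength L. The observed mean is

L = (b·Qb·Lb + r·Qr·Lr + u·Qu·Lu) / (b·Qb + r·Qr + u·Qu).

For this chain, free emission lies roughly 5 nm to the blue of bound emission. Burial could lower L too, so one trace cannot determine both r and u, and its Arrhenius slope might describe either process or a mixture.

After removing unreacted dye, obtain the bound and released terms from repeat spectra under matched conditions, heating the free chain to each holding temperature too. Set u = 0 and b = 1 − r, insert independently measured r, and predict L over time. Pelleting cannot supply that timing, because it requires aggregation first.

If the prediction matches in timing and amplitude, calculate the activation energy for release. Otherwise, keep the number out of the model's dissociation step.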